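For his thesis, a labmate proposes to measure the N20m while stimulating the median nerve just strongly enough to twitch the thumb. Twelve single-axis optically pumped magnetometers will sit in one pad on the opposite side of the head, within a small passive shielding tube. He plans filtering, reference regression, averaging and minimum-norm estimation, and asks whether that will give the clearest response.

He should also try first-order homogeneous field correction after regression. The sensor N20m will roughly halve, but omitting this step generally leaves sensor and source signal-to-noise ratios (SNR) lower.

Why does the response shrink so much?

The correction subtracts anything resembling a uniform field, brain activity included. Brain fields may look especially uniform over a small patch, but that explanation is unconfirmed.

Have him compare otherwise identical corrected and uncorrected analyses using |peak mean − baseline mean| / baseline standard deviation. He should choose correction if this SNR generally increases and peaks in anatomically credible places.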